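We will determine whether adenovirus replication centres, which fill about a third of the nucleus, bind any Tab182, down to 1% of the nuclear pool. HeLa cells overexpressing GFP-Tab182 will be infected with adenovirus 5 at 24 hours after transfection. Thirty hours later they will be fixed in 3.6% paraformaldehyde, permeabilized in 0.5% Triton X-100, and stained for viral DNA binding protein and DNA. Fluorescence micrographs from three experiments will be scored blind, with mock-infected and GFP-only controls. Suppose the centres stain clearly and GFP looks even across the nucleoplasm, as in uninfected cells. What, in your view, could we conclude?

I first want to know what 1% binding would look like. If the other 99% is spread evenly through the nucleus, and the bound 1% sits in a third of its volume, the centres would be only about 3% brighter than their surroundings. Even 10% binding would give only about a 33% increase. Nucleoplasmic texture, noise and out-of-focus light would easily hide 3%, and blind scoring can't recover contrast that the eye cannot see.

Overexpression makes this worse. If the centres have a limited number of sites, extra GFP-Tab182 mostly adds to the free pool, so substantial binding of the endogenous protein could correspond to a tiny share of the tagged protein. Because fixation comes before Triton, that free pool is locked in place and imaged too.

I also can't assume that free protein fills the centres equally. Infection displaces chromatin and changes the space available, which could shift local brightness by more than 3% in either direction. GFP alone is much smaller than the fusion, so it wouldn't calibrate that precisely. Clear DNA binding protein staining shows that centres formed, but says nothing about sensitivity to Tab182.

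I would conclude only that overexpressed GFP-Tab182 is neither strongly enriched in nor excluded from the centres at 30 hours. Binding of 1%, or several times that, would give the same picture, so the stated question remains open. To pursue it, I'd extract soluble protein with detergent before fixation, use endogenous or near-endogenous expression, and quantify the retained signal within the centres, alongside a known recruited protein. Extraction can strip weak binders, so I'd complement it with live photobleaching or a crosslinking assay for association with viral DNA. Any claim to exclude 1% would need that detection limit demonstrated.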